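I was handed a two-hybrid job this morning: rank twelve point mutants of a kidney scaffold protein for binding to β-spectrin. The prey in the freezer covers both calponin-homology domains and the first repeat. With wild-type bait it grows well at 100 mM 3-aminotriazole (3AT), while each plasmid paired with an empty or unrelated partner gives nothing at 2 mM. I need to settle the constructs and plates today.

Colonies appear on these plates when bait and prey meet and switch on HIS3, and 3AT raises the amount of enzyme the cells need. A prey that hides its binding site would therefore leave every mutant near background, with nothing for me to rank. That can happen with this end of β-spectrin. Had the wild-type pair been faint or negative, I would have made a prey lacking the first calponin-homology domain and the opening helix of the second.

But this prey, with both domains whole, already carries the wild-type bait to 100 mM with clean controls. The site this partner uses is plainly available. Cutting into the fold would solve nothing and might remove part of the contact.

I will use the freezer plasmid as it is. All twelve mutants go beside the wild type on a series from 0 to 200 mM, including 1, 2, 5 and 10 mM. I will blot any weak baits for expression and report a rank order, without calling it affinity.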